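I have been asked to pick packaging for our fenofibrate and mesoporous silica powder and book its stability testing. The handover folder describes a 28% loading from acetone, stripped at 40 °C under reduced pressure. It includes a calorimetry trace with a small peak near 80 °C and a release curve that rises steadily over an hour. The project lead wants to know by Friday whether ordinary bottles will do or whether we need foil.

That peak bothers me, since melting near 80 °C suggests crystals outside the pores before storage has even begun. Foil cannot remove them. Stripping solvent at 40 °C tends to leave crystals and slow release, probably because the cool solution saturates before the silica takes up the drug. I need a better batch first.

I could cut the loading, but evaporation temperature comes first, and it can count for more than the solvent. I will keep 28%, vent the evaporator and boil at atmospheric pressure, rotating at about 50 rpm. Merely warming the bath under vacuum would leave the liquid boiling cool. Once I see no liquid, I will pull below 10 mbar for half an hour and then measure residual solvent.

Because this job concerns shelf life, I will also move to ethyl acetate, boiling at 77 °C. Powder from boiling acetone can start well and then deteriorate.

I will judge packaging on that batch, using calorimetry, X-ray diffraction and two-hour non-sink dissolution before and after storage at 40 °C and 75% humidity.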